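A few centimetres of water pressure, applied across a short piece of rat lymph vessel, will usually slow its beating. Across a longer piece, the same gradient rarely does anything, probably because higher resistance weakens the flow. You might declare a healthy vessel insensitive, when your stimulus was simply sized for an easier preparation.

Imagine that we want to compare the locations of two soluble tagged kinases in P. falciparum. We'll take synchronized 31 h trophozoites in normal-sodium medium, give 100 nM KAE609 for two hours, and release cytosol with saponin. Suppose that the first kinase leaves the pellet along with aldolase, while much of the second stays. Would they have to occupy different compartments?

We are sorting two things into kinds with a single push, and a mere difference in threshold can produce that split. The first kinase behaves like the short vessel. The second could be the long one, equally cytosolic but harder to shift, and we would wrongly send it to an organelle. The resemblance is only in the logic, since we don't know why proteins leak unequally.

What we do know is that a cytosolic enzyme can be partly retained at 100 nM, with aldolase entirely gone, and be fully released at 1 µM. Mitochondrial and apicoplast signals can withstand that higher dose. So prove that your saponin lot releases aldolase only with drug, and question stage and lot first if it doesn't. Then run vehicle, 100 nM and 1 µM side by side for two hours. Propose an organellar or membrane-associated pool only if the second kinase is still there at 1 µM.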